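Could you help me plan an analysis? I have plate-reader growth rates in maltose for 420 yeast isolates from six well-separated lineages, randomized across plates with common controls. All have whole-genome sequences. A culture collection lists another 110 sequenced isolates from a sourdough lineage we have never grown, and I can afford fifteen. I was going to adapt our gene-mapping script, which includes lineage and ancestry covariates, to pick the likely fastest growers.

Save those covariates for mapping. When a lineage is absent from training, a fixed lineage term usually weakens the ranking within it, probably by absorbing informative genetic differences. Fixed principal components can extrapolate poorly and occasionally ruin it. I suggest this plan.

1. Correct growth rates for plate and run, leaving lineage differences intact.
2. Compute a genomic relationship matrix G for all 530 isolates. Fit the genomic BLUP model y = μ + u + e, with Var(u) = Gσ² and nothing fixed except μ. Sort the candidates by predicted u.
3. Compare this with your script by hiding each measured lineage in turn and correlating predicted with observed growth inside it. Check the largest loss as well as the average, and accept covariates only if they help consistently. Splitting isolates at random tends to make the models look interchangeable.
4. Remove the leading components' contribution from G. If the sourdough isolates retain few connections to yours, treat your picks as tentative.

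Findings vary between labs, so finish step 3 before ordering.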